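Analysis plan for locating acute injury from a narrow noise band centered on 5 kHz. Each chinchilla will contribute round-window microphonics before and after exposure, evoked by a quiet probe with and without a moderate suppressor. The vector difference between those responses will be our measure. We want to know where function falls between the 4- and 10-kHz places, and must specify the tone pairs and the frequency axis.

A hasty map made with closely spaced tones could mistake normally small residuals for injury. With a 4-kHz probe, that spacing leaves a residual about 18 dB below the probe-alone response, compared with about 8 dB below for a suppressor at 2.1 times the probe frequency.

We will therefore step the suppressor from 4 to 10 kHz, dividing by 2.1 to obtain each probe. Because the residual reflects the suppressor's place, labeling by probe would shift the injury down about an octave. We will locate injury from baseline-to-exposure changes plotted against suppressor frequency.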